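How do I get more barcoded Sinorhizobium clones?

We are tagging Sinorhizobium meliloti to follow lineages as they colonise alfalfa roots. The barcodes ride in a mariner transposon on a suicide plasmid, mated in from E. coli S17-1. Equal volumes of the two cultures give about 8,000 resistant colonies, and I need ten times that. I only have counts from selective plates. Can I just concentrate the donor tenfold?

Best answer: Each colony comes from a cell that received your plasmid, gained an insertion and lived through the mating. Concentrating the donor helps delivery but can cost lives. S17-1 uses RP4 transfer machinery, and ordinary suicide plasmids omit the entry-exclusion gene that limits repeat mating. Donors can therefore engage one cell until it dies, which is called lethal zygosis.

Clone that gene, RP4 trbK, into your plasmid with a promoter and ribosome-binding site that work in Sinorhizobium. Lineage tags should be neutral, so try it in the backbone, where protection should be temporary but is unproven. Compare that with the tested position inside the transposon, where it persists and could alter fitness.

Mate these and the original plasmid in triplicate at 1:1 and 10:1, fixing recipient input and time. Counterselect donors, then count tagged and total Sinorhizobium alongside a donor-free sample. If extra donors depress survival and trbK restores it, you have the diagnosis. This check matters because the host range of protection is unknown. Choose whichever condition gives the most tagged cells per mating, and confirm by counting distinct barcodes.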